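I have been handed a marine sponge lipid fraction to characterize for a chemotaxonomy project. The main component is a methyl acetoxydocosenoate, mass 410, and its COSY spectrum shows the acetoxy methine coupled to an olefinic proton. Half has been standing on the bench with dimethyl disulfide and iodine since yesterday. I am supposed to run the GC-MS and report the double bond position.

That coupling makes the acetate allylic, so I would see mostly starting material today. I'll give it four days. Even then, my usual search at plus 94 would fail, since the main reaction swaps acetate for SMe. I should get two isomeric alkenes at 398, and perhaps a quarter tris(methylthio) material at 492. That share comes from thin model evidence, so I'll check my own chromatogram.

Subtracting 86 from each thioether's diagnostic ion will give me the two flanking chain masses. The tris fragments should lie 60 above those masses. I'll step through each peak because the isomers may coelute, and I mustn't report them as two sponge metabolites.

This only brackets three carbons. I'll hydrogenate some untouched material over Adams' catalyst before any hydrolysis, make sure it is acetylated and methylated, and locate the oxygen by alpha cleavage. The remaining two carbons held the double bond.

Would the free alcohol be easier? It would mainly form the normal bis(methylthio) adduct, but our acetonitrile/HCl hydrolysis would destroy that and put me back among thioethers.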